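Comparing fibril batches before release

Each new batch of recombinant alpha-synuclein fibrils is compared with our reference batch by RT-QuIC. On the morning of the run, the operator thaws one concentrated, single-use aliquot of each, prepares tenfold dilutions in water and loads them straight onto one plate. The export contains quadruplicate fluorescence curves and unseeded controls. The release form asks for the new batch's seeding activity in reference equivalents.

Read the new batch directly against the reference curve.

1. Confirm the handling. Fibrils frozen and thawed after dilution in water can seed sooner, particularly when dilute. These dilutions go straight onto the plate, so no correction applies.
2. Keep water as the calibration diluent. Cerebrospinal fluid can hasten or delay seeding and would require checks across donors, but both batches are in water.
3. Check that controls stay flat, because spontaneous aggregation would confound the lags.
4. Fit reference lag against log concentration and interpolate within the straight region, where that relationship holds.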